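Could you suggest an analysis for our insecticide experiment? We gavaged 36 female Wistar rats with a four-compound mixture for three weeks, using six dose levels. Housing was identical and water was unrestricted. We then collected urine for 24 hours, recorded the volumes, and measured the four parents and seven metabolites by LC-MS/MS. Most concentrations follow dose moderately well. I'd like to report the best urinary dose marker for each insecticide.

Each concentration reflects what a rat absorbed, how it metabolised that dose, how much water it passed and what your extraction recovered. Your housing and full-day pooling probably smooth out much of the water's contribution. Recorded volume, meanwhile, includes error from losses on the funnel. Converting to amount excreted can thus worsen most of your fits, particularly for the parents. Polar metabolites may gain a few hundredths in R², but they can also lose.

I would begin with concentration and proceed as follows.

1. See whether volume shifts with dose, since conversion would then change the signal too.
2. Centre detected log concentrations and log volumes on their dose-group means, and regress the former on the latter. Multiplication reduces log-scale scatter only if the slope is below −0.5.
3. Fit concentration and concentration × volume against dose in the same rats, also trying amount per kilogram if weights differ and dosing was by weight.
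4. Bootstrap rats within groups, changing markers only for convincing R² gains.
5. Inspect rank correlation and adjacent doses for a plateau.

Evidence here is slim, so trust these checks over my forecast, especially if treatment affects the kidneys.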